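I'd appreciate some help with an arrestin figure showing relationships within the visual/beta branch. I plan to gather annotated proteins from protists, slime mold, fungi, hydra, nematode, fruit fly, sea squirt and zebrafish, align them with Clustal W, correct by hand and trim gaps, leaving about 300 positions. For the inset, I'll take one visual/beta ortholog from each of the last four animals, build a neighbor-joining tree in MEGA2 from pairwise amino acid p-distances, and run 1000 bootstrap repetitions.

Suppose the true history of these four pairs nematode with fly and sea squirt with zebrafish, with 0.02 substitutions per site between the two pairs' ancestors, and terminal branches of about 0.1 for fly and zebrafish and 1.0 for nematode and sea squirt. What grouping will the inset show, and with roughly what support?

My concern is that two long, unrelated branches are separated by a very short internal one, and p-distances do not correct for repeated substitutions. I need to see whether that compression outweighs the real signal.

With four taxa, neighbor joining picks the pairing with the smallest sum of within-pair distances. On true distances, nematode–fly plus sea squirt–zebrafish gives 2.20, against 2.24 for either alternative. The correct tree wins by only 0.04.

I can roughly convert these to observed differences using a simple twenty-state model, p = 0.95 × (1 − exp(−d/0.95)). Each true pair, at 1.10, becomes about 0.65. Fly–zebrafish, at 0.22, becomes about 0.20, while nematode–sea squirt, at 2.02, shrinks to about 0.84. The correct pairing now sums to 1.30, the pairing of the two long branches to 1.03, and the third to 1.32. The wrong tree wins by about 0.27.

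Could sampling noise rescue the right one? With 300 positions, I estimate the standard error of that difference at roughly 0.04, so the bias is six or seven times larger. Variation in rates among sites would alter these numbers but is very unlikely to reverse them. Bootstrapping resamples the same biased data, so it will keep recovering the same error.

I expect the inset to group nematode with sea squirt and fly with zebrafish, with bootstrap support near 100%, through long-branch attraction. I would use maximum likelihood with an amino acid substitution model and rate variation, and add slower-evolving relatives to break up the long branches. Even then, an internal branch of 0.02 represents only about six substitutions across the alignment, so the honest figure may show this split as unresolved.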